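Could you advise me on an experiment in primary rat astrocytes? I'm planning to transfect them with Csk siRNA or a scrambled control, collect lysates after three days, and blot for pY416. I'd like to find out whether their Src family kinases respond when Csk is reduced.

In embryonic mouse cortical neurons, Csk knockdown barely alters lysate pY416 yet increases its surface-associated share. Astrocytes may differ, so pilot replicate pairs.

Biotinylate intact cells, quench, lyse without SDS to keep kinases attached, and blot streptavidin pull-downs beside their inputs. Confirm that Csk drops and pull-down pY416 exceeds a no-biotin control. Report both signals and their ratio.

If neither rises, report no detectable change, allowing that kinase which doesn't co-purify could escape notice. If both rise similarly, use lysates. If only the pull-down clearly rises, keep measuring both.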